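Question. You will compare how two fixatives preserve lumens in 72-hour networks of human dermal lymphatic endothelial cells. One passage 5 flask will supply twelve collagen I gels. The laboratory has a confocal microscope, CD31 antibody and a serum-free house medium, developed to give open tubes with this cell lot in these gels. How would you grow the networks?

Model answer. Adopting a house medium looks like inheriting a default, and defaults underrate candidates whose needs lie elsewhere. Some RNA-making enzymes, for instance, prefer mild acidity and look feeble in the alkaline buffer devised for the standard enzyme. Dermal lymphatic cells suffer similarly on the five factors used for blood endothelium, forming cords that appear to break up, whereas including forskolin, IBMX, SB239063 and tubacin from the start yields open networks.

For that trouble to arise, however, the conditions must have been borrowed from something different. This medium was developed for the same cells, matrix and outcome, so there is no mismatch.

I would cast all twelve gels from one suspension, feed the house medium unchanged on its normal schedule, and randomly assign six to each fixative at 72 hours.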